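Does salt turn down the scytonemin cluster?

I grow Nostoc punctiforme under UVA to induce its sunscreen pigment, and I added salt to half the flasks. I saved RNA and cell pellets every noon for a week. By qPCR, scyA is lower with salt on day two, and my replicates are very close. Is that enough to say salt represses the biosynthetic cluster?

You can say that scyA RNA was lower on day two. Close replicates make that estimate precise, but cannot show that other genes followed. Even within one operon, stress can lower some transcripts, raise others and leave the rest unchanged.

Give every cluster gene its own amplicon, including those for tailoring and precursor supply, and run the whole week. Plot separate fold changes with confidence intervals alongside scytonemin per cell from your pellets. Call the cluster repressed only if the genes fall together. Otherwise, report each one and identify which follow the pigment.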